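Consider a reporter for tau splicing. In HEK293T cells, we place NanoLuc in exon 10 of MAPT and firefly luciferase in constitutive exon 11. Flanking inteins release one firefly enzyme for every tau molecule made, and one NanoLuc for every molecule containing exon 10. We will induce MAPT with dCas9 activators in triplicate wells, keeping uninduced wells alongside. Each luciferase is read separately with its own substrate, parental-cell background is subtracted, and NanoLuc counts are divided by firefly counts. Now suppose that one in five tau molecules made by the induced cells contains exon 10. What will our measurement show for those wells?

The inteins release one NanoLuc for every five firefly enzymes, so the production ratio is 0.2. The instrument, however, counts photons. The measured ratio is therefore 0.2 multiplied by the signal obtained per NanoLuc made relative to that per firefly made.

That factor would have to be close to one for the counts to give inclusion directly. NanoLuc is typically tens to a hundred or more times brighter, depending on substrates, timing and the detector's spectral response. Differences in folding and lifetime add to the mismatch, probably also favouring the more stable NanoLuc. Background subtraction removes none of this. Dividing by the uninduced ratio cancels the factor, but gives only the relative change in inclusion.

The induced wells will therefore show a NanoLuc to firefly ratio well above 0.2, and very likely above one. As a rough illustration, a 30- to 150-fold signal advantage would give 6 to 30, although the exact value cannot be predicted. Recovering the true 20% requires a matched reporter that always includes exon 10, making both enzymes one for one, measured under the same conditions. Dividing the induced ratio by that standard's ratio should give about 0.2.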